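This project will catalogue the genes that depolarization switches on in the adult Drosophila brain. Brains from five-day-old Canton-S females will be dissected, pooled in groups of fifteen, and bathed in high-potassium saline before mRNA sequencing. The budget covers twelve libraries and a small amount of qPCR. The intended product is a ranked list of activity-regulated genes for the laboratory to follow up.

**Endpoint.** We will lyse brains immediately after 90 minutes of continuous exposure to 90 mM KCl, with NaCl lowered to preserve osmolarity. We will not borrow the 60-minute endpoint used for optogenetic and thermogenetic firing. KCl induction is slower, and sequencing at one hour would yield a short list made up largely of stress genes.

**Pilot.** Because the timing rests on limited evidence and the peak may be later, we will first measure hr38, sr and a heat-shock transcript by qPCR at 60, 90 and 120 minutes. We will revise the endpoint if another time is the earliest with clear marker induction and no dominant stress response.

**Contrasts.** Four KCl libraries will be compared with four time-matched saline libraries. Four libraries from freshly dissected brains will reveal changes caused by incubation alone.

**Interpretation.** Weak hr38 and sr among many heat-shock hits will prompt a review of harvest time before we conclude that depolarization failed. Candidates will remain provisional until confirmed with a second stimulus, since gene lists overlap little between stimuli.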